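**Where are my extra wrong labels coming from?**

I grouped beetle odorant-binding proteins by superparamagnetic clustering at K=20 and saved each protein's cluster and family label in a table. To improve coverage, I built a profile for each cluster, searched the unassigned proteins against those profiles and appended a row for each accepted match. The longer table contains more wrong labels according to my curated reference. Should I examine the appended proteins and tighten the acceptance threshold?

Yes. Blaming additions is risky when you recluster everything at a larger K, because established clusters gain edges and their members can become misassigned. You only appended rows, so every earlier protein retains its cluster and label. The extra wrong labels must belong to the profile matches.

Rank those matches by score, check how much of each protein aligns, and choose a threshold that gives acceptable accuracy against your reference. Confirm it on annotated proteins that you did not use to choose it, and leave weaker matches unassigned.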